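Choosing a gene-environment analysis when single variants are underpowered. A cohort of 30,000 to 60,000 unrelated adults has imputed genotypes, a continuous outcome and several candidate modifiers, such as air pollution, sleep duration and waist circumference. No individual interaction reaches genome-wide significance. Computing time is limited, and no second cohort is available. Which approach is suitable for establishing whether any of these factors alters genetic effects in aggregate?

I'd use a variance component test of genome-wide interaction, as implemented in GENIE. It pools evidence across variants, needs no training split or second cohort, and is much cheaper than REML at this size.

Use well-imputed common variants, thinned to roughly array density. Standardise each modifier and fit additive, interaction and exposure-dependent residual components, since unequal noise otherwise masquerades as interaction. Adjust for the exposure, its square, age, sex, PCs and exposure-by-covariate terms, and apply Bonferroni correction across modifiers. Report confidence intervals, because interaction variance of a percent or two could easily be missed.

The alternatives suit narrower situations:

- A polygenic score by exposure regression is cheapest, and usually more powerful if the exposure simply amplifies existing genetic effects. With good external weights, I'd prespecify it as a second test, using robust standard errors.

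- LEMMA is useful when several correlated exposures probably act together, but takes more computing.

- A score built from interaction GWAS weights suits individual prediction, but needs held-out testing and will be noisy at this size.

Recheck any positive result after transforming the outcome, since interactions depend on scale. Adjust for region and deprivation when testing pollution.

Take particular care with waist circumference and sleep, which are heritable and may respond to the outcome. Multiplying an interaction score by either can detect an interaction running the other way, even with robust standard errors. Put the exposure's polygenic score in that product instead, keep the measured exposure as a main effect, and test both directions. This costs power and needs a predictive score, so it suits waist better than sleep, and a null leaves the direction unresolved.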